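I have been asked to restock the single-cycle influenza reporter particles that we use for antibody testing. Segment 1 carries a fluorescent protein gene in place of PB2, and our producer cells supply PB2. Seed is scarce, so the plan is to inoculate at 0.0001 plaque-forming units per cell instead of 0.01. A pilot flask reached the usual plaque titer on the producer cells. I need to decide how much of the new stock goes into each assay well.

What does a plaque actually require here? The cells provide PB2, so a particle without segment 1 should form one too. With so little inoculum, most early infections involve one particle, and any particle lacking the reporter passes that lack to its progeny. Co-infection would restore it. I could therefore have a normal titer and a dim stock.

I will compare tenfold inoculum steps from 0.1 to 0.0001, harvesting each at its own plaque peak. On released particles, I will run replicate RT-qPCR for the reporter and for segments 5 and 8, then divide reporter copies by the mean of those two. If the references agree while the ratio drops, I will suspect segment loss. I will also check all segments for new deletions by RT-PCR.

Function matters most, so I will count fluorescent cells across dilutions of each stock in our assay cells and set the volume per well from that. I am extrapolating from limited evidence on interfering particles, and these counts will tell me whether our reporter is affected.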